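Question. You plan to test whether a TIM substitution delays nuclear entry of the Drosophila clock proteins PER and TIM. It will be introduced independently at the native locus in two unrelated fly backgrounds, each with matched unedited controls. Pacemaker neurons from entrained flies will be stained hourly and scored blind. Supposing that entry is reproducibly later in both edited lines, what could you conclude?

Model answer. A delay is being attributed to a manipulation made in laboratory stocks, whose unrecorded abnormalities can be mistaken for findings. A wheat line supposedly missing a chromosome end, for example, can retain a fragment of it and so misplace genetic markers.

Such errors need one peculiar stock to stand in for the normal system. That can happen when PER and TIM are timed in cultured S2 cells, where some sublines probably have too little importin α1 and impose a lag of their own.

Here there is no stand-in. Entry is measured in the pacemaker neurons themselves, against matched controls, and the effect recurs in an unrelated background.

The straightforward reading therefore holds: the substitution delays nuclear accumulation of PER and TIM in these neurons. Report the delay and its uncertainty for each background, treating brains as replicates. Which molecular step is altered remains a separate question.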